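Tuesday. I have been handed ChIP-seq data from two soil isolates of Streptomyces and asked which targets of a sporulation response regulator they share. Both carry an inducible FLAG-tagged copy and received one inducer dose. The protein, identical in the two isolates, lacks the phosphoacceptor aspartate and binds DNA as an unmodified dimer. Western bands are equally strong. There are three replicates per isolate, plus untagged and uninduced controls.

I will call peaks in both isolates with identical thresholds and compare the data I already have. Enrichment above four and an irreproducible discovery rate below 0.05 will do.

Is matched protein enough to make that fair? With many response regulators I would hesitate. Their phosphorylated fraction can vary about fivefold between strains, concealing sites on either side, and I would want low and high induction in each strain alongside Phos-tag gels. Reports of that effect are mixed, so it needs checking regulator by regulator. But it requires binding that responds to phosphorylation. This protein has no acceptor aspartate and binds unmodified, so the Westerns already answer my question. Another dose and Phos-tag gels are unnecessary.

Today, then, I will remove artifacts seen in the untagged samples, inspect the uninduced ones for leaky expression, and align the genomes. Next I will plot enrichment at corresponding sites, keeping promoters separate. Anything found in only one isolate gets a second look at a relaxed cutoff, followed by a search for missing genes or altered promoters.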